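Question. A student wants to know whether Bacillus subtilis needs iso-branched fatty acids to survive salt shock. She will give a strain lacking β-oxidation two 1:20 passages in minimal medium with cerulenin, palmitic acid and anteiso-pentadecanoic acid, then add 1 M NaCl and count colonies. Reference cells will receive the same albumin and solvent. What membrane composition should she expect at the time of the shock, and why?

Model answer. Albumin or solvent could affect survival, but both groups receive them equally. More important is that the design treats a component as absent because its production has been inhibited and the population has multiplied. Multiplication shares out the original stock predictably, but says nothing about fresh material made despite the inhibitor.

Inherited chains should fall to 0.25%, so she can expect at least that much native fatty acid, and possibly far more. If survival were unchanged, she might declare iso-branched chains dispensable using cells that still contained them.

Replacement can be much slower than dilution predicts. In heavy-water minimal medium, this organism takes some five to eight such passages to clear its native chains and adapt. Residual synthesis is a plausible but untested explanation, and her medium may behave differently. She should therefore measure methyl esters by GC/MS at every passage, and maintain a parallel cerulenin culture without fatty acids. Growth there would reveal a failed block, although no growth would not exclude slight synthesis. She should apply the salt only when iso-branched chains are undetectable.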